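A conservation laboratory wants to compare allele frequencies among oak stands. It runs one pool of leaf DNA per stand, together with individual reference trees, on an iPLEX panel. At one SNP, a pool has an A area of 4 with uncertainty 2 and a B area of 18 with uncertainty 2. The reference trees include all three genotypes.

**Where do these areas come from?** They reflect allele products plus probable baseline noise, so raw ratios can count absent alleles.

**How should the proportion be calculated?** Subtract each uncertainty first, giving p = atan2(16, 2)/(π/2), about 0.92. Treat the reference trees identically, and check that homozygotes tighten while heterozygotes barely move.

**Is 0.92 the B frequency?** It still needs calibration. Interpolate linearly between the AA, AB and BB means as 0, 0.5 and 1, clamping outside. If BB trees average 0.92, the estimate is 1, which heterozygote-only correction would miss.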